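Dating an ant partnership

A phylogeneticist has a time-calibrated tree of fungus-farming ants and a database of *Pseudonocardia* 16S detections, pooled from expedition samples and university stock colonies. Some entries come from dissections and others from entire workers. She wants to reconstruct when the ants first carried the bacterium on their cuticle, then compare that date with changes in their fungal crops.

Reconstruct the origin from field-preserved cuticles, coding species with only captive or whole-ant records as unknown. The rule follows from what enters an extract:

Detected bacteria = native cuticular bacteria + gut bacteria + captive acquisitions.

Only the first term is her trait. Clustering 16S at 97% cannot separate the second, so dissection must remove it. Blanks cannot expose the third, nor can stability in *Acromyrmex* exclude it elsewhere, so preservation at collection must prevent it. Otherwise, false carriers on early branches can pull the origin tens of millions of years too far back.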